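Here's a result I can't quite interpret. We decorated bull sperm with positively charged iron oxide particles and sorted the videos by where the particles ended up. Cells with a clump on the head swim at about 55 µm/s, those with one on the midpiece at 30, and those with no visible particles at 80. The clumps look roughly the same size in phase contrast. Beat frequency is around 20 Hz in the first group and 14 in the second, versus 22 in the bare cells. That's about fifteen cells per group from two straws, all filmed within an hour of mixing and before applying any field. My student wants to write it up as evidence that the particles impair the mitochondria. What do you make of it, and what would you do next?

I wouldn't claim mitochondrial damage from this. My first bet is mechanical: a clump on the head mainly adds drag, while one on the midpiece also loads and stiffens the beating flagellum. Bull sperm can also sustain motility by glycolysis if the medium contains suitable sugar. Alternatively, particles may preferentially stick to already damaged midpieces. Toxicity comes third.

Start with the existing videos. Distance per beat is about 3.6 µm for bare cells, 2.8 with head clumps and 2.1 with midpiece clumps, so slower beating isn't the whole explanation. Look for reduced bending at the clump, which would favour mechanics, and check that the pattern holds in each straw.

Next, measure mitochondrial potential with TMRM alongside a spectrally separate viability dye, scoring cells by clump position. Include untreated sperm, particle supernatant and an FCCP depolarised control, aiming for 30 cells per group from each of three bulls. Iron oxide can dim fluorescence, so measure uncovered stretches of midpiece.

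Normal potential in slow cells favours mechanics, especially if similarly sized, positively charged polystyrene beads reproduce the slowing. If potential is low, follow cells through attachment to see which came first.

For now, your student can write that midpiece attachment is associated with slower swimming and a lower beat frequency.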